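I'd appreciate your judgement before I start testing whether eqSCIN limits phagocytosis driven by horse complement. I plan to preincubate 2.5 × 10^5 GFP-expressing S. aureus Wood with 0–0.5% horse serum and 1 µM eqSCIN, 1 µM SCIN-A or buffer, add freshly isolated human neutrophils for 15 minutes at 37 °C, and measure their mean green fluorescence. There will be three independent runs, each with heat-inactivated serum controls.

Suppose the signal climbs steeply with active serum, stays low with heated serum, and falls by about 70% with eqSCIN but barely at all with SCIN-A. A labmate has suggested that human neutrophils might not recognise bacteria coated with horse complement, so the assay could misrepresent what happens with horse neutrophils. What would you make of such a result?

If human neutrophils couldn't recognise horse complement on bacteria, active serum should do little more than heated serum. You'd be seeing a steep rise that disappears on heating, while antibodies largely survive that treatment. So your controls would already show that these cells respond to heat-labile horse opsonins, as expected for C3b and iC3b.

Could horse neutrophils still give a different answer? They might shift the serum curve or the exact percentage, but SCIN acts on the convertase at the bacterial surface, upstream of any neutrophil receptor. Less deposited C3b means less for either species to recognise. The same cells also read every arm, and SCIN-A does almost nothing at the same concentration, which argues against a general effect of added protein.

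Given that pattern in three runs, I'd conclude that eqSCIN strongly limits phagocytosis driven by horse complement, cutting your signal by about 70%, while SCIN-A is largely ineffective under these conditions. Human neutrophils are a suitable readout, and I'd go ahead as planned.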